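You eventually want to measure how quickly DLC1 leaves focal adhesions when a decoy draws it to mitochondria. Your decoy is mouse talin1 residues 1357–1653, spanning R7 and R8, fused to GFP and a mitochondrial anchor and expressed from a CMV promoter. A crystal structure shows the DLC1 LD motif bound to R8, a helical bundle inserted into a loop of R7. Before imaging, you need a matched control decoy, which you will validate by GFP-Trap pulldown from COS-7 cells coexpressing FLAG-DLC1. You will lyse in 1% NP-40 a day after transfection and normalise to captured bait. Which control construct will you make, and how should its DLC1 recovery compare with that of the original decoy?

The control should share the decoy's location, abundance and general shape while failing to bind DLC1. The structure places the LD motif on R8, so the obvious options are to remove that bundle or alter its binding face.

R8 does more than hold DLC1. It sits within a loop of R7, so cutting it out creates a new junction and could disturb R7, which has partners of its own, including KANK. Deletion also changes the bait's size and removes a whole surface from the mitochondria. Surface substitutions should preserve both bundles. Because the LD helix presents acidic residues to a basic face of R8, reversing those charges should oppose binding without disrupting the core.

That face also accepts paxillin and RIAM, so the mutant will probably lose some of those interactions. This limits later claims that any adhesion phenotype is specific to DLC1, but it does not spoil a control for DLC1 recruitment.

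The anchor brings membrane with it, which could carry DLC1 onto the beads indirectly. However, 1% NP-40 should dissolve the outer membrane while sparing a folded helical interaction. GFP and the beads contribute the same background to both baits. The FLAG tag is acidic and might stick weakly to a basic surface, but it is unlikely to rival a specific helical contact through the washes.

CMV expression in COS-7 cells can be very high, which should make competition from endogenous talin minor but may sustain weak residual binding. The fragment lacks talin's dimerisation helix, so bridging through endogenous talin is unlikely. Normalising to captured bait corrects for decoy abundance, though not for differences in available DLC1.

I would make the same GFP-tagged, anchored 1357–1653 construct with glutamates replacing two exposed basic R8 residues that contact the LD motif in the structure. I expect markedly less FLAG-DLC1 per captured bait than with the original, though not necessarily none. I would check that DLC1 inputs are comparable and that the mutant still localises to mitochondria. I am fairly confident about the direction, and less certain that recovery will fall all the way to background.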